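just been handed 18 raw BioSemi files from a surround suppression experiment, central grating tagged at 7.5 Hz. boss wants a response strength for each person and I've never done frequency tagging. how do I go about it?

Use the amplitude at the tag frequency and its harmonics over occipital electrodes, corrected for background noise. First check what 7.5 Hz means: on/off flicker gives a response at 7.5 Hz, whereas 7.5 full counterphase cycles per second gives 15 Hz and its multiples.

Load the BDF files in MNE-Python or EEGLAB and read triggers from the Status channel. High-pass at 0.1 Hz, interpolate bad channels and apply an average reference, since BioSemi data need rereferencing. Drop each trial's first second, then cut epochs containing whole cycles, using multiples of two seconds, ideally eight or ten. Reject large artifacts.

Average epochs within each condition before taking the FFT, which reduces activity that isn't phase-locked. At each harmonic, subtract the mean amplitude of about five bins on either side, skipping the immediate neighbours. Sum the first three or four response harmonics and average across Oz, O1, O2 and POz, keeping these choices identical for everyone. Exclude harmonics shared with any surround tag.

Give your boss microvolts per person and condition, plus a suppression index if you have a centre-alone condition: one minus the ratio of with-surround to centre-alone amplitude. Signal-to-noise ratio is better for judging recording quality.

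Before batching all 18, plot one person's spectrum and scalp map. You should see narrow peaks, strongest at the back of the head.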